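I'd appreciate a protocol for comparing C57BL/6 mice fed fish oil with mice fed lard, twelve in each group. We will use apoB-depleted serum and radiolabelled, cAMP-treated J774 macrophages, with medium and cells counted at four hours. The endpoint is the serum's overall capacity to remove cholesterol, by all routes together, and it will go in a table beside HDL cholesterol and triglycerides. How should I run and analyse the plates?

The natural first choice is to measure total efflux from the treated cells and compare the diets, and that is right for your study.

That number misleads when someone presents it as ABCA1-mediated efflux. With apoB-depleted C57BL/6 serum, cAMP adds only two percentage points or less, no more than about a fifth of the total, so a transporter claim requires treated and untreated wells for every serum. Your endpoint is removal by all routes together, and the total measures exactly that.

1. Add 0.4 volumes of 20% PEG 8000 in 200 mM glycine, pH 7.4, to each serum. Spin down the precipitated apoB lipoproteins and collect the supernatant.

2. Treat the labelled macrophages with 0.3 mM cpt-cAMP for 16-18 hours, handling all plates alike.

3. Wash the cells and add medium containing 2.8% supernatant, which corresponds to 2% serum. Use three wells per mouse, and put both diets on every plate so that plate differences do not pass for diet effects.

4. Include serum-free wells of the same treated cells to measure background release.

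5. After four hours, collect the medium, lyse the cells and count both.

6. Express each well as 100 × medium counts / (medium + cell counts), and subtract the mean serum-free value.

7. Average the three wells to get one figure per mouse. The wells tell you about technical precision, while the twelve animals in each group are your replicates.

Compare the fish oil and lard groups on those figures, giving the difference between diets with its confidence interval. Put the result in your table as total cholesterol efflux capacity, with the cell type and cAMP treatment stated in the legend.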